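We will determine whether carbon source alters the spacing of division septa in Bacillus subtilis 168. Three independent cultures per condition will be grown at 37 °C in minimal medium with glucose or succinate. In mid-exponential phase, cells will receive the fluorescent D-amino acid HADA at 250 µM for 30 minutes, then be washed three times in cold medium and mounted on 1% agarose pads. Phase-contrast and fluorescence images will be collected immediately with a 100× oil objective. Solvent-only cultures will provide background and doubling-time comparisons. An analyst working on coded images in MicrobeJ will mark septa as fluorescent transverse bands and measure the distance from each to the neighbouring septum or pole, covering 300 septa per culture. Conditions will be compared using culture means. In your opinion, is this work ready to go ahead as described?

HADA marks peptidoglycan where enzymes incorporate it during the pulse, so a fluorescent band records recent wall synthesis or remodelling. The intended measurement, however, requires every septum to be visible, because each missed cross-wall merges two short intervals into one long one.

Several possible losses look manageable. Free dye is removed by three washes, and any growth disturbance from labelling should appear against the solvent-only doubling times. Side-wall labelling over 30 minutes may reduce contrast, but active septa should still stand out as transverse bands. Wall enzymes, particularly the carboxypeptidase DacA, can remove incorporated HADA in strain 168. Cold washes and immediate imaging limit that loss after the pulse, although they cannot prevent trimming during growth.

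What would have to be different for many septa to go unseen? A pulse of only a minute or two would leave recently completed cross-walls dark, and a long delay before imaging would let new ones form without dye. An untested pairing of probe and species would also need checking against a membrane stain, because septal incorporation could not be assumed.

None of those conditions applies here. HADA is well established to label Bacillus subtilis septa clearly, and imaging is immediate. In mid-exponential cells, 30 minutes covers both forming and recently completed septa, while older ones progressively split into poles visible by phase contrast. An occasional faint band is unlikely to distort means from 300 septa per culture. The work is ready to go ahead as described.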